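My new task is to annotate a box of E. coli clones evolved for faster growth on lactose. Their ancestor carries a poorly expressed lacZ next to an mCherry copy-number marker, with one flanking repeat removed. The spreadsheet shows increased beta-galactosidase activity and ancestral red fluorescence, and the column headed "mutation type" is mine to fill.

This pattern can arise from a stronger promoter or from a duplication that takes lacZ and leaves the useless mCherry behind. Such duplications need no repeat and can outcompete point mutations, so I must measure lacZ dosage.

After minimal unselected growth, I will run qPCR against a distant single-copy locus. Given near-perfect efficiencies, copies equal 2^(−ΔΔCt), where ΔΔCt is lacZ Ct minus reference Ct, less the ancestor's difference. I will compare each clone with ancestral replicates and sequence its promoter before filling in that column.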